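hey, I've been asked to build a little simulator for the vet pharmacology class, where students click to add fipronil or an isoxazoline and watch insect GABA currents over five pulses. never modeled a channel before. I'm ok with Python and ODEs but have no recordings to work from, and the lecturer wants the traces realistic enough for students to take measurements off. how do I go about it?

The two drugs need different shapes. Fipronil inhibits from the first pulse, whereas the isoxazoline lotilaner, arriving with low GABA on unexposed fly receptors, enlarges the first response and inhibits only later ones. Slow block alone can't produce that.

I'd use a four-state model with closed, open, desensitized and blocked fractions, where C = 1 - O - D - B:

dO/dt = a*C - (b + d + kon*drug)*O + r*D + koff*B

dD/dt = d*O - r*D

dB/dt = kon*drug*O - koff*B

Because fipronil only binds open channels here, block builds up over successive pulses. These are illustrative starting values:

- Set a = 2*(GABA/30)^2 with GABA in µM, b = 2, d = 0.03 and r = 0.05, all per second.
- Try kon = 2.5 per µM per second and koff = 0.003 per second for 0.1 µM fipronil.
- For 0.1 µM lotilaner, set kon = 0 and multiply the current by the descriptive factor 0.7 + 0.6*exp(-(t/50)^2), with t in seconds since the first drug pulse began.
- Apply 10 µM GABA (low activation in this model) for 30 seconds every 90 seconds, with two controls before the five drug pulses. Smooth solution changes with a 0.5 second time constant.
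- Calculate I = g*O*(V - E). Using 250 µS, -60 mV and -25 mV gives roughly 850 nA inward.

Run solve_ivp separately for each pulse and wash, carrying the state forward, or it can skip pulses entirely. Then add 5 nA noise, slight drift and 20% variation in g between cells.

Give students cursors, CSV export and a vehicle button. Label the traces as simulated, and tune the rates to published RDL receptor recordings before students compare the drugs' potencies. Name the button lotilaner and fix the concentrations, since the overshoot may not carry over to other isoxazolines, doses or parasites.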